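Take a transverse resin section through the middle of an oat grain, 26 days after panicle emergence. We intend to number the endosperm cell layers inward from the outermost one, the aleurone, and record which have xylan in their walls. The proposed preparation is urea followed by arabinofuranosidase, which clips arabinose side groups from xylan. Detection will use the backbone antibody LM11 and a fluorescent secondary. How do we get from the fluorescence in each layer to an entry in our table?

Begin with what produces a signal. A wall fluoresces specifically when it contains xylan and LM11 can reach the backbone. Darkness therefore has two possible meanings: xylan is missing, or it is inaccessible.

The enzyme would separate these meanings only if it exposed xylan everywhere. In oat resin sections at this stage, it does not. Three to four layers immediately inside the aleurone remain practically dark after arabinofuranosidase and fluoresce strongly after NaOH. Loss of acetyl groups is the likely explanation, though weakened contact with other polysaccharides is also possible. The reasoning below needs neither to be true.

First, to test access, we must hold the tissue constant and vary the treatment. Cut adjacent sections, give them all 2 M urea for 30 minutes, and wash thoroughly in phosphate-buffered saline (PBS). At room temperature, expose two to 0.05 M NaOH for 90 minutes, one to arabinofuranosidase at 1 mg/mL in PBS for an hour, and one to PBS only. Wash until neutral.

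Second, newly gained fluorescence counts only if it depends on xylan. Digest one of the NaOH sections with xylanase at 1 mg/mL for an hour, which should remove the antibody's target.

Third, differences can be assigned to treatment only if detection is uniform. Block every section for 30 minutes with 1% bovine serum albumin in PBS. Apply LM11 for at least an hour at room temperature and then overnight at 4 °C. Wash, add the secondary and image with fixed settings.

Finally, nothing here shows that NaOH exposes all the xylan or leaves it all in place, so the table records location without amounts. Another stage or cereal requires a fresh comparison. A layer that is always dark is entered as "not detected," pending chemical analysis, and signal that resists xylanase needs its specificity resolved. Where NaOH brings up fluorescence and xylanase takes it away, enter "xylan present, masked."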